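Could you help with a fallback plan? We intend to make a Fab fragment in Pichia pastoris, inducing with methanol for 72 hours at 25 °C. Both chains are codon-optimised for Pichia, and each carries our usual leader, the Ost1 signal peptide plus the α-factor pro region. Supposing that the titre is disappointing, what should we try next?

Most people would blame rare codons, but your genes are already adapted to the host. I would look at the leader, which assumes that two useful parts are better together. When their jobs overlap, the gains need not add, while each part keeps its drawbacks.

With superfolder GFP, the pro region chiefly assists posttranslational entry into the endoplasmic reticulum, help that cotranslational Ost1 makes unnecessary. In wild-type Saccharomyces cerevisiae, the hybrid yields less than Ost1 alone and suffers more Vps10-dependent vacuolar loss. Yet it works well for that GFP in Pichia, so I wouldn't assume the same mechanism for you. I only suspect that an unsuitable leader could make a good Fab look hard to produce.

Rankings vary between proteins and labs, so test yours. Build single-copy strains with Ost1 alone, the hybrid and the complete α-factor leader, which can win for a Fab. Induce them together at your intended expression level and immunoblot cells and medium. Then check cleavage by mass spectrometry, and keep whichever gives the most correctly processed Fab.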